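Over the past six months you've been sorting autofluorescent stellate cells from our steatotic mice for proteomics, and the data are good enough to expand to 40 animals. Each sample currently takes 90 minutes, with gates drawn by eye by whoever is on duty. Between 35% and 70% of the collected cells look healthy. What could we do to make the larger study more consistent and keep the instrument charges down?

I would fix one protocol and gating template with a side-scatter ceiling, enrich before sorting, and pilot this on three or four mice. I have no record of the earlier sorts, but tackle the 35% to 70% healthy fraction first, since that variation could swamp real proteomic differences.

- Cap side scatter. In fatty, fibrotic liver, the most granular hypertrophied stellate cells tend to emerge opaque and diffusely fluorescent, so gating by eye may admit varying numbers. Plot linear side scatter, preferably from the 561 nm laser, against log green fluorescence. The boundary needs confirming on your material, so test-sort medium and high bands and score 100 to 200 cells each for distinct droplets. Set the ceiling where opaque cells begin to dominate.

- Standardise the other gates. Use singlets, a far-red viability dye, CD45 and CD31 exclusion, then retinoid fluorescence at about 450 nm with UV or 405 nm excitation. Hypertrophied cells also fluoresce green with 488 nm excitation. Set detectors to the same bead targets daily, and allow only written adjustment rules.

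- Find where damage occurs. Measure viability before and after sorting. Poor starting viability points to perfusion or digestion, so standardise enzyme lot, activity, temperature and timing. A fall afterwards points to sorting or collection.

- Enrich beforehand. Remove hepatocytes at 50 g, then float the stellate cells on a Nycodenz or OptiPrep gradient. This is usually the biggest time saving, although it loses lipid-poor activated cells. If those matter, use magnetic CD45 and CD31 depletion instead.

- Sort gently. Start with a 100 micron nozzle at about 20 psi, keeping filtered samples cold and dark. Try 130 microns if damage persists.

- Stop at a fixed cell count. Ask the proteomics facility what it really needs, because low-input methods may manage with tens of thousands. Budget two to three times that before handling losses, as perhaps only half will be intact even with the ceiling. Collect into low-binding tubes without serum, then wash and freeze identically.

- Balance the batches. Run perhaps four mice per session, mixing groups and randomising their order. Stagger the preparations so that waiting times match, and use one or two trained operators.

At present, 40 samples would take 60 instrument hours. Reaching 30 minutes each would cut that to 20, plus setup, though the pilot must confirm this is realistic.

Set acceptance criteria from the pilot, such as 90% purity and a minimum intact fraction. Record that fraction by microscopy for every sample, since opaque cells pass fluorescence purity checks. Include a pooled reference in each mass spectrometry batch. Avoid simply merging old and new data, because enrichment and gating may change the population.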